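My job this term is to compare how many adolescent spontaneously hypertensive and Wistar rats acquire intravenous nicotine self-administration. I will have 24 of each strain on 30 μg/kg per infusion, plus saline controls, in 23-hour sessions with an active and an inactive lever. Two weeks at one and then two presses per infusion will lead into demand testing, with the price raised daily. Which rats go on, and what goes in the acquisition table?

My instinct is to drop everyone who fails at two weeks. But some adolescent rats take plenty of nicotine without favoring the active lever, then discriminate as the requirement climbs. Hypertensive rats pass early less often than Wistars, and counting the late ones narrows that gap, so my exclusion rule would shape my answer.

I'll score the latest three consecutive sessions, requiring an average active-to-inactive ratio of at least 2:1 and mean infusions above the upper 95% confidence limit of the saline mean. Passers advance. So do heavy takers who miss only the ratio. If those reach 2:1 during escalation, they become late acquirers and I keep their demand data.

There's no established cutoff for heavy intake or window for late scoring, so I must fix both before starting. I'll begin from the saline limit and adjust for our setup.

I mustn't treat the second count as the corrected one, since retesting only failures can only add passes. My table will show early and later percentages for each strain, the gap under each, and intake for every rat.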